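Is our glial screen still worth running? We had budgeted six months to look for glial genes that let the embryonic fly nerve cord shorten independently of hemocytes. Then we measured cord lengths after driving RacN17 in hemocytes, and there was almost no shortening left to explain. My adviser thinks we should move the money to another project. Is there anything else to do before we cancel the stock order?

Hold off on canceling, because your cross can hide the very shortening you hoped to study. Those hemocytes are alive in the head and loading it with collagen IV. Embryos in that state develop gut hernias and deformed, sometimes apparently severed cords. Embryos that simply lack hemocytes retain more condensation.

Base the decision on a serpent allele that blocks hemocyte development. Check by staining before condensation and again later that no cells remain, paying particular attention to the anterior. Film mutants and marked siblings for about twelve hours starting at stage 15, counting damaged embryos and treating them as a separate group.

For each cord, divide the decrease in length by the original length. The mutant mean divided by the sibling mean is the proportion of shortening that survives without hemocytes. If it is large enough to score reliably, you have something to screen, although it does not prove that glia are responsible.

Little evidence exists on the size of the gap, so include your RacN17 embryos in the same sessions to see it for yourself.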